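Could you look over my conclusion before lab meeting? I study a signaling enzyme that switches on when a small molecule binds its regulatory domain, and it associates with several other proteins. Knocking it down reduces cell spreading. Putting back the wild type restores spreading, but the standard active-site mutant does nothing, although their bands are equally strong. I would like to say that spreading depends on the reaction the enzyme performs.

For now, say that this mutant did not rescue and that dependence on catalysis is unresolved. The substitution may also change conformation or partner binding, and band intensity reveals neither. A second active-site mutant could share the defect.

The most useful addition is an enzyme disabled from another domain. Change a single residue that directly contacts the activator, avoiding motifs that might hold domains together. Also make a fragment that lacks the catalytic domain but keeps the whole interaction domain.

Deplete the endogenous protein through its untranslated region, and express both new variants beside your existing constructs at matched levels. Measure activity and spreading for each, and tabulate them together.

One verified inactive variant that restores spreading argues that catalysis is dispensable, however many others fail. If it is the activator-contact mutant, look hard for residual activity, because its active site is intact. Rescue by the fragment in knockout cells would be firmer evidence. If every inactive variant fails, a catalytic requirement becomes more plausible but remains unproven.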